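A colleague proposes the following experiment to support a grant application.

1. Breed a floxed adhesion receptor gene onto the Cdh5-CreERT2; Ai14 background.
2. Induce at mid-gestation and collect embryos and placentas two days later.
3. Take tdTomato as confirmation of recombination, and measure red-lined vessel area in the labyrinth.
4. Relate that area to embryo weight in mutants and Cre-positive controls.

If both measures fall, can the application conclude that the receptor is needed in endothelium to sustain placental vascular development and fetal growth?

Define fetal vessels by Endomucin and test for deletion in trophoblast before assigning the phenotype to endothelium. The proposed conclusion assumes that this driver leaves trophoblast alone. After 4-OHT at E10.5, however, E12.5 placentas show tdTomato in sinusoidal giant cells, syncytiotrophoblast layer I and invasive trophoblast around decidual vessels. Red-lined area then includes maternal blood spaces. More seriously, small embryos could reflect loss of the receptor from trophoblast. Moving the pulse to E7.5 is no escape, since that labels trophoblast too.

First, establish the pattern under your own dosing schedule. Stain pulsed Cre-positive and Cre-negative placentas for tdTomato, MCT1 (1:200) and Endomucin (goat, 1:200, or rat, 1:100). Red cells that are MCT1-positive and Endomucin-negative demonstrate trophoblast labeling when the signal depends on Cre. Whatever appears in Cre-negative tissue is background or leak.

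Second, if the two syncytial layers are hard to distinguish, stain MCT1 together with MCT4 (1:200) and examine them by confocal microscopy. MCT4 alone would miss the problem, as layer II is unlabeled.

Third, measure the area enclosed by Endomucin in each genotype, and assess reporter coverage within those vessels. Use this area in the comparison with embryo weight.

Fourth, examine the receptor gene itself. Recombination of Ai14 does not prove recombination of another floxed allele. Use an in situ probe against the floxed region or a validated antibody, together with cell markers, to compare mutants with controls in endothelium and in both labyrinth and invasive trophoblast.

Let this last result set the wording of the application. If the receptor gene is deleted in endothelium and intact in trophoblast, argue for an endothelial role. If it is deleted in both, describe a phenotype of combined deletion and propose an experiment that separates the two lineages.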